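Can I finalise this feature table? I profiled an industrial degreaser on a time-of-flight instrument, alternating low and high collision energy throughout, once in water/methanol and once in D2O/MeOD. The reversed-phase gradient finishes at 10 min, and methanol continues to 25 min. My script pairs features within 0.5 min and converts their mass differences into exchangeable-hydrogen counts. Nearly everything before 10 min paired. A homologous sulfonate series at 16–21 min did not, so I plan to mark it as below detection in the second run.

That table could report the series as undetected when it is sitting in your file several minutes earlier. It could also list the same compounds again as unrelated new features.

Surfactants with a polar head and long apolar tail that normally leave during the methanol hold can elute up to about 10 min sooner in D2O/MeOD. They tend to bunch into sharper peaks near the gradient's end. Good matching within the gradient does not validate your tolerance for the hold. Since you acquired continuously, you can probably fix this by reprocessing.

1. Split the normal-run features into gradient and hold groups, and flag likely surfactants. Keep roughly ±0.4 min for the gradient group, subject to standards.

2. For every hold feature, search from 8 min to beyond its original time. Examine 10–13 min first. This is the change that matters most. Leave the late boundary in place, because not everything moves.

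3. Extract the masses for each plausible count n of hydrogens on O, N or S. The negative ion rises by (n−1) × 1.00628 and the positive ion by (n+1) × 1.00628. A sulfonic acid with no other exchangeable site will have an unchanged negative-ion mass, so allow a zero difference.

4. Reject carbon-13 matches, which fall 0.0029 Da below a single deuterium shift.

5. Require accurate mass, corresponding fragments and consistent movement across the homologues. Bunched peaks will mix your high-energy spectra, so use targeted MS/MS with about 1 m/z isolation if necessary. Fragments may acquire deuterium in the cell even from an unlabelled precursor.

6. Run standards, including late surfactants, in both eluents. Plot one retention time against the other and narrow the two groups' tolerances separately. The large shift is known from one laboratory and column type, mainly for anionic surfactants, so verify its direction and size.

Signals do roughly halve on average, and weak negative ions can vanish, but consider that explanation only after searching the earlier data.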